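A cell biologist would reasonably take wells given only their usual medium to be resting. However, medium supplemented with human platelet lysate can turn on interferon signalling in glioblastoma cells. An active compound would then probably look feeble, because the response is under way before it arrives.

The general difficulty is that a test of potency needs a baseline at which the stimulus is scarce. The following case applies this to quality control.

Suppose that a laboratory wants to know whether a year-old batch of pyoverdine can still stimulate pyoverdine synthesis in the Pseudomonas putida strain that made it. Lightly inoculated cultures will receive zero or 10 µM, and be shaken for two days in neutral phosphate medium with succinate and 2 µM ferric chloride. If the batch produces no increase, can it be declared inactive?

The assay organism is itself a source of the substance being assayed, and a system that is already stimulated responds poorly to more. Like the lysate medium, this recipe activates the blank, though by a different route: it leaves cells short of iron, so they release their own pyoverdine. Sound material could therefore fail the test. Because it delivers iron, it could even lower the final reading, and a good batch would be thrown away.

No verdict is possible until the iron source is changed. Whereas 2 µM ferric chloride induces synthesis, fresh 2 µM ferrous sulfate can suppress it for two aerated days without a chelator. Put the pyoverdine into iron-free medium, then promptly add the freshly dissolved, filtered salt. Since the evidence covers one strain, verify that the blank grows with negligible pigment. Divide absorbance at 400 nm (1 cm path) by 0.019, subtract the 10 µM dose, and compare this net synthesis with that induced by a new batch.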